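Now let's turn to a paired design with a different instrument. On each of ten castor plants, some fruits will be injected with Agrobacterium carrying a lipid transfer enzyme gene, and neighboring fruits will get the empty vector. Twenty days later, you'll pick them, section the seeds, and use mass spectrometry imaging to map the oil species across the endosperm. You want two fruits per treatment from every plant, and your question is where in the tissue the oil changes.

You might inject young seeds to get a map with little old oil in it. But inject at 20–30 days after pollination and practically all of them abort before you pick them. Pairing and imaging can't rescue that. So aim for the endosperm at about day 40, when it's making oil fastest. Keep the suspension dilute, add a second hole for pressure, and still count on losing 50–60%. To average two survivors, inject five, and add extras for failed expression. This timing isn't firmly established, so rehearse days 35, 40 and 45 right through to harvest.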